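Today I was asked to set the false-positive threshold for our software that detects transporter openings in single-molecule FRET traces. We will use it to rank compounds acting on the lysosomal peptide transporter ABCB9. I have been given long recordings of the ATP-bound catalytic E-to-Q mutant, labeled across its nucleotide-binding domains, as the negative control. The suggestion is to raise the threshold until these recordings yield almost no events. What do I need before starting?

I need evidence that this control stays shut. Closure can reverse without hydrolysis, sometimes as rapidly as wild type reopens, so I could be tuning away real events.

I'll request matched recordings of mutant, untreated wild type, and wild type given 1 mM orthovanadate, with Mg-ATP and peptide saturating. For each, I'll extract the closed fraction and bleach-corrected closed lifetime, since vanadate isn't guaranteed either. A candidate becomes my negative control only if its closures far outlast both untreated closures and my analysis window. Otherwise, I'll estimate noise within clearly closed segments.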